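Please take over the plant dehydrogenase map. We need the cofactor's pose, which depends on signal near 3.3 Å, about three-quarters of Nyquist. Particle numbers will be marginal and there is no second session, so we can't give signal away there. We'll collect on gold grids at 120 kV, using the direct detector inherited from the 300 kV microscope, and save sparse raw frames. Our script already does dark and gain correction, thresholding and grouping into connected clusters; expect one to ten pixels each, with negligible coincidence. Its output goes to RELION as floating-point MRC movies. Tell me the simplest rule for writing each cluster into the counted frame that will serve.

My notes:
My first instinct is one count at each cluster's centroid. What I need, though, is the best signal relative to noise at three-quarters of Nyquist, and the sharpest image may not provide that. Coincidence is negligible, so I can treat each cluster as one electron. Gold scatters strongly, but imaging through the holes gives me no reason to change the rule for that.

Could I just keep the intensities, or write a one in every pixel? Deposited energy fluctuates widely and says nothing useful about the specimen. Either choice lets some electrons count many times more than others, which adds noise. Each needs the same total weight.

The voltage bothers me more. In a sensor built for 300 kV, electrons at 120 kV scatter further sideways and can deposit much of their energy far from entry. A single pixel locates its electron well, whereas a ten-pixel cluster is probably a wandering track whose centre misses the entry point. Collapsing both to points gives them equal weight at every frequency. The large events then supply full noise at 3.3 Å with little signal, and RELION cannot separate them once they are summed.

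If I spread one count across each footprint, every electron still contributes fully at low frequency, while large clusters fade at high frequency, noise included. Compact events dominate where I need precision, and sharpening can restore the overall falloff. Floating-point MRC preserves the fractions. This could lose if the larger clusters are really symmetric charge sharing with accurate centroids, but such a broad size range at this voltage makes me favour tracks.

I'll write 1/N into each of a cluster's N pixels and add those into the frame. I'm fairly confident, though the benefit depends on this sensor. Since the raw frames are saved, my one check will be to render the same particles by centroid too and compare half-map correlations near 3.3 Å.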